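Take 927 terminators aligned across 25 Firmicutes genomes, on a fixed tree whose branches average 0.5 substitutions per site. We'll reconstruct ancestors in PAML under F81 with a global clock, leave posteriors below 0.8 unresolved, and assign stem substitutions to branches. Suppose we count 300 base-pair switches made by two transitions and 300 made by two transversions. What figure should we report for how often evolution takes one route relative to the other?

We should not report an evolutionary ratio from these counts. The 1:1 tally describes our reconstruction and probably understates the transition route.

F81's lack of a transition bias would matter little on short branches, but at 0.5 substitutions per site, repeated changes are common. As a rough illustration, if a transition is four times as fast as each transversion, endpoint differences amount to about 65% of actual transitions but 85% of transversions. Treating the two positions as independent, that distorts the paired ratio nearly twofold, even with known ancestors. F81 also misjudges the ancestral probabilities, so the 0.8 cutoff selects events without removing the bias. Moreover, each Watson–Crick pair has one double-transition destination and two double-transversion destinations, so equal totals already imply 2:1 per available switch.

We should refit with HKY or GTR and rate variation, preferably also using a paired-site model that allows G–U intermediates. We can then estimate the ratio by stochastic mapping, check its recovery in simulations on this tree, and report it with an interval.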